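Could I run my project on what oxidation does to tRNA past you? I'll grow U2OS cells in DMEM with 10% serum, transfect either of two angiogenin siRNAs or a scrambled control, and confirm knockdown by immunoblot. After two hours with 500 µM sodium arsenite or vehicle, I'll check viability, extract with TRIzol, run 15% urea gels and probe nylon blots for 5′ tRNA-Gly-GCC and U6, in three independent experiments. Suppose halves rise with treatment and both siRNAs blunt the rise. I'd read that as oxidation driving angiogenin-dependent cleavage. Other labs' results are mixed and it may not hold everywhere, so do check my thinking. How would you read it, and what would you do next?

Your reading has two parts, that angiogenin is needed and that oxidation is the trigger, so I'll take them separately. Two siRNAs with confirmed knockdown make an off-target explanation unlikely. The viability check argues against degradation in dying cells, and U6 is a reasonable loading reference over two hours. Other nucleases may contribute, which could explain differences between labs, but a blunted rise still supports partial dependence in your cells.

I also wonder about the extraction and gel. TRIzol can lose some small RNAs at low input, but mainly GC-poor ones, and that loss should not track both siRNAs. Urea gels cannot distinguish free halves from nicked tRNAs that were still folded, but either counts as cleavage.

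What could still be wrong with all those blots looking perfect? Nothing here tests oxidation. Arsenite can raise reactive oxygen species, but it also binds directly to closely spaced protein thiols, inhibits lipoate-dependent enzymes, misfolds proteins and arrests translation. Angiogenin is restrained by the cysteine-rich inhibitor RNH1, which could plausibly be disabled by either oxidation or arsenic binding, while translational arrest could leave more tRNA exposed. Vehicle and scrambled controls would look the same under each route. Rescue with N-acetylcysteine would not settle it, because extra thiols can also sequester arsenite.

I would read the result, fairly confidently, as arsenite inducing tRNA-Gly-GCC cleavage that depends at least partly on angiogenin in U2OS cells, with a real risk that oxidation is not the cause. Next I would make two additions. First, repeat the knockdown comparison with hydrogen peroxide at a dose that preserves viability, in pyruvate-free medium because pyruvate consumes peroxide. Second, test whether catalase overexpression blunts arsenite-induced cleavage while demonstrably lowering cellular peroxide. If both agree, oxidation becomes a well-supported explanation.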